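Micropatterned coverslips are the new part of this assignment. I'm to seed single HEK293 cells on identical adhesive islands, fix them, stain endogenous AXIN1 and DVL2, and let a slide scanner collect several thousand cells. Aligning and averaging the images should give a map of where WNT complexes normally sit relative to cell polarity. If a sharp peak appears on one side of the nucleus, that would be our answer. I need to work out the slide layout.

Averaging will remove random variation, but it will preserve anything the cells share. HEK293 cells share adenoviral E1B-55k, which draws AXIN1, DVL2, APC and tankyrase into a large perinuclear body, typically one per cell. Thousands of images could just give me a very precise map of that body. Still, I can't reject a peak for its location, since a native centrosomal assembly may lie underneath.

Labs disagree on how prominent the bodies are, so every slide gets an E1B-55k co-stain. I'll inspect around 100 individual cells before averaging, expecting viral protein in the brightest spots.

The comparison that counts is the map after depletion. That means 40 nM E1B-55k or control siRNA, a medium change at 24 hours, and seeding on patterns in time to fix at 72, with spare cells immunoblotted to confirm knockdown. Most round bodies should disperse.

The layout will have three groups: control HEK293, depleted HEK293 and an unrelated line with no E1B-55k. I'll average each separately and report as the normal position only a peak shared by the last two.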